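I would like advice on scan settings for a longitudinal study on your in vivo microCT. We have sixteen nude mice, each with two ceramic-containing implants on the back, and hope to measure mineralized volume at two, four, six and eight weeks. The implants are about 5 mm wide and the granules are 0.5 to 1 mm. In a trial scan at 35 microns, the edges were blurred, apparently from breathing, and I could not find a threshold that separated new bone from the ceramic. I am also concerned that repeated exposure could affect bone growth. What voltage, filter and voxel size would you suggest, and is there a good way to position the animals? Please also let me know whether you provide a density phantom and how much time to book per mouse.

I would start at 70 kVp with a 0.5 to 1 mm aluminum filter and 35 to 50 micron voxels, using a 180 degree acquisition of about five minutes. Smaller voxels would add dose without fixing either the motion or the threshold problem.

Positioning should remove most of the blur. Under 1.5 to 2% isoflurane, with warming and eye ointment, lay the mouse on its side, gently draw the skin carrying the implants away from the trunk, and secure it between foam pads with paper tape. If that is not possible, use respiratory gating, which takes longer and may add dose. For any mice not yet implanted, a site over the hips moves less.

Even sharp scans are unlikely to separate bone from ceramic reliably, because thin bone on the granules shares voxels with them. I would measure total mineralized volume and mineral content at a fixed threshold, expressed as change from a baseline scan in the first few days after surgery. If that has passed, use week two. Ceramic resorption can mask bone gain, so include cell-free implants if you can. For bone volume itself, scan the explants at 6 to 10 microns and check the segmentation against histology.

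Four or five scans spaced two weeks apart are unlikely to affect bone formation much if each stays below roughly 300 to 500 mGy. Have the dose confirmed for the final protocol, and scan all groups equally. If it is too high, use larger voxels or drop week six.

Book 20 minutes per mouse, or 30 with gating, which means about six hours per time point including setup, or a full day if gated. Phantom availability will need confirming when you book. Ask for a hydroxyapatite phantom and scan it each session at identical settings. Before starting, try one implanted mouse twice, repositioning between scans, as the difference will show roughly how small a change you can trust.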